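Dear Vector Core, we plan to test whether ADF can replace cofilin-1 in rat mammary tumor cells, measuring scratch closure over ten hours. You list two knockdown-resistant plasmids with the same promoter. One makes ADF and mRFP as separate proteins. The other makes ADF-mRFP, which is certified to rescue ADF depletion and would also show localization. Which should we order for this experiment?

Dear colleague,

Your second option has an altered protein representing the native one, on the strength of a test in a different role. An appended domain can keep an otherwise capable protein from doing its job. Electrophysiologists meet this with some light-driven ion pumps, where a fluorescent protein fused directly to the end abolishes the current and makes a sound pump look dead.

For you, the equivalent would be cofilin-depleted cells that keep migrating too fast. You would report distinct functions where the native proteins overlap. The mRFP may restrict ADF's activity or binding, though the mechanism is unproven and expression could contribute.

Please order the first plasmid. In this system, the fusion can correct ADF depletion completely and still fail to correct cofilin-1 depletion, while untagged ADF corrects both. Our certificate therefore couldn't validate a failed cross-rescue.

Order the matching untagged, resistant cofilin-1 too. Test both knockdowns with marker alone, ADF and cofilin-1, and compare each rescue with unrescued and control cells. Check levels by immunoblot. You can run the fusion alongside for pictures, but base any claim that ADF cannot substitute on the untagged protein.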